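An assay overlooks real activity whenever its signal depends on a further event that need not follow.

Enzymes that cut bacterial walls are detected as clear bands in gels cast with wall material. Clearing requires that material to be lost, and weak enzymes can leave no band, probably because the crosslinked mesh survives a few cuts.

Drugs against Theileria, a parasite that drives white blood cells to multiply, are often screened by host growth. Some reduce the parasite while growth continues, possibly because the remaining parasites suffice. In both assays, something active is recorded as doing nothing.

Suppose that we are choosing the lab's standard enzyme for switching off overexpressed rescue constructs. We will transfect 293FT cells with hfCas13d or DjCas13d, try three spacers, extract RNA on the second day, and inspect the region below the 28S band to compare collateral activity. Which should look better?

Here the further event is rRNA breakage, equivalent to the cleared band or the stalled host. It may depend on a substrate preference of CasRx and its derivatives. Expect DjCas13d to look at least as good, although it dysregulates hundreds more genes than hfCas13d, which occasionally yields fragments. Since the order can be inverted, greater gel sensitivity is no cure. Never rank or veto orthologs by rRNA. Do this instead:

1. Put each enzyme in the same backbone with untargeted mCherry.
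2. Transfect three or four replicates with targeting and non-targeting guides, using the most abundant intended target.
3. At 48 hours, measure knockdown and fluorescence at fixed exposure.
4. Subtract background, and divide each enzyme's targeting signal by its non-targeting signal.
5. At similar knockdown, stock the enzyme with the ratio nearest one.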